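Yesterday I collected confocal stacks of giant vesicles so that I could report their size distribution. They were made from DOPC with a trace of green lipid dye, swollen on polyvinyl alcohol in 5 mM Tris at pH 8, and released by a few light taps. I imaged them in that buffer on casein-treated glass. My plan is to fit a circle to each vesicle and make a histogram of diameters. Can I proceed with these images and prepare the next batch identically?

Each ring in your stacks is an optical slice through a labeled membrane that swelled off the polymer and was shaken loose. Whether such rings belong to independent spheres depends largely on the growth buffer. Near physiological salt, membranes develop as packed, attached domes, and tapping sheds clusters that are hard to size. Those preparations need a low lipid load and mild pipetting over the film. Yours grew in 5 mM Tris, where vesicles close up separately and tapping is the appropriate harvest.

Proceed with the analysis you planned. For every vesicle, find the slice where its ring is widest, fit a circle, and convert the diameter to micrometers. Count each vesicle once, and leave out any whose equator falls outside the stack. Apply one minimum size throughout, and report it with the histogram, the median and the number measured. Describe the result as the size distribution of the harvested vesicles.

Make the next batch the same way, including the light taps, and transfer it with a cut tip.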